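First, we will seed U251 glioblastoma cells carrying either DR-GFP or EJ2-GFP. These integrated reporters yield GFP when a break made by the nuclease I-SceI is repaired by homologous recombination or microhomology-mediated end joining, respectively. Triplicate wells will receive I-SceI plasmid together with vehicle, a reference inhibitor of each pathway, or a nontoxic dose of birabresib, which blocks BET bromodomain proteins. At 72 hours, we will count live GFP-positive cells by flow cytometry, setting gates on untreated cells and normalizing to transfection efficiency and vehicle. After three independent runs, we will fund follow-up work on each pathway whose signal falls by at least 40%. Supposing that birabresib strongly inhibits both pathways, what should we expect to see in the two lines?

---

Less repair should mean fewer green cells in both lines, but how large is each starting signal? DR-GFP commonly yields a few percent positive cells, whereas EJ2-GFP often yields around one percent or less. That makes me wonder whether unrepaired cells will reliably stay outside the gate.

They are never completely dark, and three days of BET inhibition can alter cell size, metabolism and autofluorescence without killing anything. The gate comes from untreated cells, so a slight upward shift could admit a small fraction of the enormous negative population. Suppose an extra 0.4 percent crosses it while repair falls by 80 percent. A DR-GFP signal of 5 percent becomes 1.4 percent, still a 72 percent reduction. An EJ2-GFP signal of 0.5 percent becomes 0.1 plus 0.4, apparently unchanged. These numbers are illustrative, but they show how little background could reverse the funding decision.

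Would the controls catch that? Dividing by transfection efficiency cannot remove an added background, and vehicle wells would lack it. The reference inhibitors show that the reporters respond, but say nothing about fluorescence caused by birabresib.

Could the drug also change expression of the nuclease or reporter? BET proteins regulate transcription broadly, so it could. Lower expression would exaggerate inhibition, while higher expression would push dim cells over the gate and conceal it. What about dying cells glowing? The nontoxic dose and live-cell gating make that a minor concern.

I expect a clear fall in DR-GFP, with a substantial risk that EJ2-GFP falls by less than 40 percent, stays flat or even rises despite true inhibition. I am confident that EJ2-GFP is more vulnerable, though unsure how large the distortion will be. I would include birabresib-treated wells without I-SceI in each line to set matched gates and subtract background. Before declining to fund end joining, I would also measure the repaired junction directly in genomic DNA.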